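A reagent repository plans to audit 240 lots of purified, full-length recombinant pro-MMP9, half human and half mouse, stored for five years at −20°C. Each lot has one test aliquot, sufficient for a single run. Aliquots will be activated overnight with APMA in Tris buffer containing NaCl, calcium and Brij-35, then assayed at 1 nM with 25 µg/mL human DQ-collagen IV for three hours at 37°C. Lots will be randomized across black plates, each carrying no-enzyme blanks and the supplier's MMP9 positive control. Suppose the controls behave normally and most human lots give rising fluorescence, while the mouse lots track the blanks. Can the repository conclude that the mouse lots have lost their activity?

Let's start with what makes a well brighten. Fluorescence rises when the labelled collagen is cut and its crowded dyes stop quenching one another. For that, we need the proenzyme to be activated and then to cleave this particular substrate fast enough to see at 1 nM in three hours. A dead lot gives a flat trace, but so does a healthy lot that fails either step.

We can set aside plate and position effects, because the lots are randomized. The working control and human lots also show that the buffer, substrate, APMA and reader are functional. Five years at −20°C could certainly damage an enzyme, but a failure that divides so cleanly by species should make us ask whether the assay treats the two proteins equally.

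Here we have no assurance. Mouse and human MMP9 differ in sequence, and they need not share activation kinetics or survive overnight APMA equally well. Moreover, MMP9 cuts gelatin readily but is much less effective against intact collagen IV, so a modest species difference on this human substrate could put sound mouse enzyme below detection. We don't know that this happens, but nothing in the design excludes it. The supplier's control would help only if it were full-length mouse proenzyme taken through the same activation, and we are not told that it is. Nor do 120 flat traces strengthen the case, since all would share the same limitation.

So we could not conclude that the mouse lots had lost activity, and we would risk discarding good stock after consuming its only test aliquots. Before thawing any, we should take fresh, known-active mouse pro-MMP9 through the exact protocol, testing DQ-gelatin alongside the collagen. We should then run the audit with an activation time and substrate that give a strong mouse signal, carrying that mouse reference on every plate.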